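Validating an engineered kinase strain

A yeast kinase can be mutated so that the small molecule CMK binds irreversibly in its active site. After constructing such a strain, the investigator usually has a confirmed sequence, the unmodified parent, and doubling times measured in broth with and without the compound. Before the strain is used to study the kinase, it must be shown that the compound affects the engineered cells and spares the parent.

Base this decision on solid medium. In broth, kinase activity can start returning within about one cell cycle, so doubling times may largely describe recovered cells. Sparse cells on agar can remain inhibited for days, probably because each has a larger supply of drug.

Prepare YPD plates with 10 µM CMK and with 0.1% DMSO alone. Spot density-matched, threefold dilutions of both strains, reaching single colonies, and incubate for two to three days at 30°C. Judge each strain against its own solvent control. The parent should be unaffected, while the engineered strain should resemble a mutant lacking the gene. An essential kinase should give little or no growth. A nonessential one may give only smaller colonies, so include its deletion strain.

Confirm inhibition by immunoblotting a substrate before and 15 minutes after adding 20 µM CMK to log-phase cells. Longer treatments may need fresh drug every 20–30 minutes, verified by blot.

The evidence covers few kinases, and laboratories report mixed outcomes. Sensitized Kin28, for instance, does arrest in broth. Compare both formats for any new strain.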